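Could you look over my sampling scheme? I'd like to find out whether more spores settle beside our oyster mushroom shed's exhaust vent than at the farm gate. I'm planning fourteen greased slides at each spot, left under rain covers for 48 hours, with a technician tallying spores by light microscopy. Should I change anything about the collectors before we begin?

No change is needed. Swapping a coated collector for dry cotton with Blood & Tissue extraction pays off when you are sequencing wild vertebrate DNA from air. Your technician is tallying intact spores, so DNA recovery has no bearing on the answer.

Apply the grease thinly, expose both sets simultaneously at matching heights, and retain a few unexposed blanks. Have the same area read on every slide, with the labels coded, then compare spores per square centimetre per day between vent and gate. Carry on with your greased slides.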